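# Checking a cell-surface ring from an mTagBFP2 fusion

In live budding yeast, many fusions of the blue protein mTagBFP2 to internal organelle proteins can show signal at the plasma membrane. The same construct can show this ring in one experiment and look normal in the next. A single treated-versus-control comparison could therefore suggest movement to the surface when the treatment did nothing. Whenever you use a fluorescent fusion to locate a protein or test whether a treatment moves it, consider whether the signal depends on the tag.

## Why it happens

Green and red organelle fusions do not show this intermittent ring, so mTagBFP2 itself probably brings fusions to the membrane. That is not established, since the imaging channel and some construct details also differ. The ring could instead be blue background from the cell wall, medium or mounting. Imaging untagged cells and matched fusions side by side will separate these explanations. What makes the ring come and go is unknown.

## What to do

1. In a session where the ring appears, image the untagged parent in the blue channel with the same treatment, medium, mounting and settings. A ring there points to background. If the parent is clean, the ring probably depends on the construct but may still be an artifact.
2. Replace mTagBFP2 with GFP, keeping the promoter, linker, terminus and copy number unchanged.
3. Image both versions side by side, treated and untreated, on several separate days. Score the fraction of cells with rings for each day, because one clean day cannot clear a construct.

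## How far it reaches

This behavior occurs in mid-log budding yeast grown in synthetic glucose medium at 30 °C. Don't assume that it carries over to other blue proteins or other organisms. Check first in other media and in stressed cells.

## When the usual approach is right

Validated green and red markers need no check for this ring under these conditions, though their tags can affect localization in other ways. An mTagBFP2 marker remains usable when surface signal is irrelevant to your question and its internal pattern matches the intended organelle and no other. Relocalization shown without mTagBFP2 or blue-channel imaging cannot come from this artifact.

## The decision

If untagged cells show the same ring, treat it as background. If only the mTagBFP2 fusion shows it, report a probable tag artifact. Claim relocalization only when the treatment reproducibly brings the GFP fusion to the surface too.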